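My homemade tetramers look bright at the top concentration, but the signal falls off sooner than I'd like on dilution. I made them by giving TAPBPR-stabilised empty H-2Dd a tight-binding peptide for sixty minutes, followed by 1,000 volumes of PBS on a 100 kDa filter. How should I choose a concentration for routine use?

Sixty minutes is the telling detail, because even tight binders take much longer to clear TAPBPR from H-2Dd. Your filter retains whatever remains attached, and saturating doses conceal the incomplete loading. Expect an EC50 around 2.5 times the fully loaded value, although evidence across peptides is lacking.

Remake the batch with an overnight incubation at 4 °C and a 10:1 molar ratio of peptide to MHC monomer. Wash, then look for complete loss of the 45–50 kDa TAPBPR band on SDS-PAGE relative to unloaded material. Choose your concentration by titrating that batch.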